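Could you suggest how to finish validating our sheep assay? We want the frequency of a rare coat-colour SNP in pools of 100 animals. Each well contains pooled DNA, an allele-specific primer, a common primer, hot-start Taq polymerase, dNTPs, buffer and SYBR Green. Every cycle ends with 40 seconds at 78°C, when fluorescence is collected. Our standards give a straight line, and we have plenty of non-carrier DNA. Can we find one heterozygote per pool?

Background in a dye assay depends on what the enzymes in the well can make. In real-time ligase chain reaction, ligase appears to keep joining probes falsely during the hot fluorescence read, so that hold should be as short as is reliable. Your only enzyme is a polymerase. With no ligase, that problem cannot arise, so keep your programme and validate it as ordinary allele-specific PCR.

1. Use equal DNA input throughout, with enough genome copies to sample the rare allele well.
2. Run replicate standards bracketing 0.5%, which is one heterozygote among 100 sheep. Include about 25 non-carrier samples and some water controls.
3. Check melt curves to confirm that primer dimers have melted at 78°C while the amplicon remains double-stranded.
4. Fit threshold cycle as Ct = a + b × log10(frequency).
5. From the non-carrier mean m and standard deviation s, calculate 10^((m − k × s − a)/b), using k = 3 for detection and 10 for quantification.

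If detection lies comfortably below 0.5% and known single-carrier pools consistently test positive, start screening.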